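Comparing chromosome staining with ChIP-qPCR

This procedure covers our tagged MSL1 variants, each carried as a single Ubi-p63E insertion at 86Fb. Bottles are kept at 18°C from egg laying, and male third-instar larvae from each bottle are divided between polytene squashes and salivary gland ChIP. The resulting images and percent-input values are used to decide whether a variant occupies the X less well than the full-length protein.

1. Confirm where the larvae came from. Ubi-p63E lines may contain more transgenic protein at 18°C than at 25°C, which matters when assays draw on differently reared animals. Here both use the same bottles, so no temperature calibration is needed.
2. Process the full-length control alongside each variant, because staining and recovery vary between batches.
3. Compare X staining and X-over-autosome ChIP enrichment across independent bottles, since those are the biological replicates.
4. Interpret the two readouts together as occupancy at 18°C, because they sample the same population.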